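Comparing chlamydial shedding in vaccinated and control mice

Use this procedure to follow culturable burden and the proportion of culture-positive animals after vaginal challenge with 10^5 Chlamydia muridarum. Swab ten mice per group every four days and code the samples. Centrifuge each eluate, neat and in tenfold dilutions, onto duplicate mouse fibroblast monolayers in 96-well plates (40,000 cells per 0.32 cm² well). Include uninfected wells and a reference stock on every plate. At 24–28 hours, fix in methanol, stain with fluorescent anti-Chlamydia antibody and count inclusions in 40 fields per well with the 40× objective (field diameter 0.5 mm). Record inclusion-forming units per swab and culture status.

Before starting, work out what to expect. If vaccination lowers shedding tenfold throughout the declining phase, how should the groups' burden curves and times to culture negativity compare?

The vaccinated group's curve should run about one log below the control curve, parallel to it on a logarithmic plot, and vaccinated mice should become culture-negative earlier.

The lead equals the time shedding takes to fall tenfold. If that is four days, expect negativity about one swabbing visit earlier. A steeper decline could put some mice from both groups at the same visit.

Does counting only part of each well distort this? Each field covers about 0.2 mm², so 40 fields cover roughly a quarter of the 32 mm² well. Across duplicates, one counted inclusion corresponds to about two inclusion-forming units per well. Sampling will therefore miss only very sparse positives, and the same limit applies to both groups. At high burdens, the dilutions provide countable wells.

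Scale counts for area, dilution and eluate volume, and mark the detection limit on the plot. The curves will meet at that floor as the controls also become negative.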